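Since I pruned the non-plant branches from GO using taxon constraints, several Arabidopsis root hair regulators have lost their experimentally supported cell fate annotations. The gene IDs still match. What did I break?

Most likely you deleted plant terms beneath an animal-defined ancestor. Epidermal cell fate specification is curated for root genes but sits under epidermis development, which has been marked as never in plants. Trace one lost annotation through your original release to confirm.

- If a valid term was excluded, check for exclusions spreading upward or through regulates links, though even downward pruning loses some.
- If an only_in_taxon rule rejected it, test against the full Arabidopsis lineage, so that Eukaryota counts as a match.
- If the term survives, check for severed parent links or mismatched ontology and annotation releases.

Rebuild upward from the intact ontology, allowing terms with experimental support in any green plant, plant-only terms and all their ancestors. Review constraint conflicts individually, and map out-of-taxon predictions to their most specific allowed ancestors. Have the script flag any experimental annotation it would drop, and use WEREWOLF, GLABRA2 and CAPRICE as test cases.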